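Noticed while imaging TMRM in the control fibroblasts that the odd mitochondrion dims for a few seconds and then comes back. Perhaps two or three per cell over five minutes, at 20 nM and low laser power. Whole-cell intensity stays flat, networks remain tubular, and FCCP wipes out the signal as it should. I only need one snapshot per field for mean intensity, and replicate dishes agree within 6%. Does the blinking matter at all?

No, not for your measurement. Brief, reversible depolarisations of individual mitochondria, usually called flickers, are well recognised in healthy cells, and two or three per cell in five minutes is unremarkable. Flat whole-cell intensity, tubular networks, a proper FCCP response and dishes agreeing within 6% all say that the assay is working.

The arithmetic is reassuring too. Three events lasting five seconds each add up to 15 seconds out of 300, so only about one cell in twenty will have a dim mitochondrion in any snapshot. That mitochondrion contributes a small fraction of the cell's signal, so the effect on the field mean is far below your variation between dishes. Keep those cells in the analysis. You don't need extra frames, inhibitors or a different dye concentration.

Carry on with your current settings, along with the usual habits for comparing TMRM intensities:

- Find and focus cells in transmitted light, then take the snapshot on a field you haven't already illuminated, since light exposure can itself provoke flickering.
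- Keep 20 nM TMRM in the imaging medium and give every dish the same loading time, typically 30 to 45 minutes at 37°C, so the dye is equally equilibrated.
- Hold laser power and gain constant, avoid saturated pixels, and subtract background the same way throughout, using the FCCP signal as your depolarised baseline.

I would only revisit it if the events became more frequent as you imaged, mitochondria stopped recovering, or whole cells began to fade. That pattern usually means light stress, and reducing the exposure or dropping to 10 nM for all groups generally cures it. If a mutant or treated line flickers far more than these controls under identical settings, a short time series would be worthwhile, as that could be a phenotype in its own right. For the controls you describe, one snapshot per field is fine.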